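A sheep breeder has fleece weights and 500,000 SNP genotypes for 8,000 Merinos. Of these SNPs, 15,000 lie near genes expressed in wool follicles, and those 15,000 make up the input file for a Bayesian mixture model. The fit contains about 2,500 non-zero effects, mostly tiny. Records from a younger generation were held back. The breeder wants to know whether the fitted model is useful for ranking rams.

1. When can thousands of tiny effects mislead?

They can mislead when a large unannotated class absorbs signal from linked annotated variants. Interpreting that split requires simulation on your own genotypes.

2. Can that happen here?

No. Only follicle SNPs entered the model, so there is no outside class to receive their effects.

3. How should the breeder proceed?

Validate as usual. For each younger animal, multiply allele counts by estimated effects and sum them. Correlate these predictions with adjusted fleece weights, and use the model if it compares well with the current ranking method.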